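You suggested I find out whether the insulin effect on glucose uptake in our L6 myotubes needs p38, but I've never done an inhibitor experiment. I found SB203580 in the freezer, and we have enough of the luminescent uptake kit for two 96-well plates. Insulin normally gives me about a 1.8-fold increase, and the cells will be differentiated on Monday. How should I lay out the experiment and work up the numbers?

Compare basal and insulin-stimulated uptake with and without inhibitor, running the plates on separate differentiations.

1. Cross basal and insulin with vehicle, 1, 3 and 10 μM SB203580, all at 0.1% DMSO. Six wells each makes 48, scattered across the inner 60. Use the remainder for backgrounds without 2-deoxyglucose and cytochalasin B controls (10 μM).
2. Serum-starve as usual, pretreat for 30 minutes, then add your usual insulin, typically 100 nM for 20 to 30 minutes, with inhibitor present.
3. Rinse and omit the inhibitor during the ten-minute 2-deoxyglucose step, because SB203580 can inhibit glucose transport independently of p38.
4. Subtract background, average the replicates, and calculate insulin minus basal at each dose as a percentage of the vehicle response. Report basal and fold stimulation too. Halving your response would leave 1.4-fold if basal holds steady.
5. Count each differentiation as one replicate. You'll want at least three, so drop to four wells per condition if you can't buy more kit. Test the insulin by inhibitor interaction using two-way ANOVA on log values, with experiment as a block.

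Check that the old stock works by blotting for anisomycin-induced phospho-HSP27 in spare wells. If uptake falls, confirm with BIRB 796 or p38 knockdown before concluding that insulin needs p38.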